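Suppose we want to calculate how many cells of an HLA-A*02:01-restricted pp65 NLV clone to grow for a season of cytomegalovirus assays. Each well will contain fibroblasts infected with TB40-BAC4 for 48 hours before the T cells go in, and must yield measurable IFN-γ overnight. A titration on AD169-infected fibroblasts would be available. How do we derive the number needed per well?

Most people would scale from AD169. But, roughly,

IFN-γ = background + N × r,

where N counts T cells and r is infection-induced release per cell. Thus N = (desired IFN-γ − background)/r.

On this schedule, r can be zero for TB40-BAC4 despite good AD169 recognition, leaving no workable N. Laboratories' findings vary, and engineered T cells cultured continuously with TB40-infected targets do respond.

Therefore, measure r with your stock, dose and clone, added at infection or at 48 hours, beside uninfected and peptide-loaded targets. Size the expansion from a TB40-BAC4 condition that clearly exceeds background.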